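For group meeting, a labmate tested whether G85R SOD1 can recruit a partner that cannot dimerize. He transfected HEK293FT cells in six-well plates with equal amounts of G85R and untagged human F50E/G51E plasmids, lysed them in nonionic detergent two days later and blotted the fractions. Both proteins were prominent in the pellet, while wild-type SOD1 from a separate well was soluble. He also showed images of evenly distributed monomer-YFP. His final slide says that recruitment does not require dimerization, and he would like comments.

The conclusion needs a well containing the monomer without G85R. Although F50E/G51E is nearly native when purified, expect it to be about as insoluble as A4V after 48 hours of overexpression in these cells. His pellet band could therefore appear with no recruitment whatsoever. The images offer no protection, since they show a different construct, and protein can be detergent-insoluble without forming inclusions. I recommend the following work, of which the first step matters most.

1. Replace the G85R plasmid with empty vector, keeping the untagged monomer, cells, expression level, timing and detergent unchanged. Run wild type and A4V in parallel. For each, divide the pellet signal by the supernatant signal, correcting for loading.

2. Accept pelleting as the readout only if the monomer's index is close to that of wild type. He could screen lower expression or other interface substitutions, but neither is a proven remedy, and new variants need their dimerization checked.

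3. If the index remains high, measure it with and without G85R at 24 and 48 hours. He should not subtract a fixed background, because this pair can lower each other's insolubility early and still both pellet later. A change would show influence without proving shared aggregates.

4. Test association separately with fluorescent fusions. Treat the cells with 0.1% saponin for 30 minutes before fixation, and look for monomer retained in mutant inclusions. He should keep the human monomer, whose fusions wash out when expressed alone, because mouse versions make their own inclusions.

5. Express each fusion alone and swap the tags. Apparent recruitment can depend on which protein carries RFP, and dimerizing TurboRFP can send even wild type into inclusions. A result that depends on the tags is inconclusive.

For now, the slide should say only that both proteins pellet when overexpressed together. It cannot speak to physiological levels.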